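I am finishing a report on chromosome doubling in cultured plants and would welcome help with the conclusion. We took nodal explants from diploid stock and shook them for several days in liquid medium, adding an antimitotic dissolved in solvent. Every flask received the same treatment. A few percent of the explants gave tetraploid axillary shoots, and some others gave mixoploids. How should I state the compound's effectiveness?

Quoting that percentage as its effectiveness would credit the compound with doubling that may have happened anyway. Explants shaken with solvent alone sometimes give tetraploid and mixoploid shoots, at rates that remain poorly known.

Write that polyploids were recovered but the compound's role is undetermined. To settle it, repeat the experiment with concurrent flasks lacking only the antimitotic. Use equal groups, large enough to leave about 60 survivors each, and test one shoot per survivor by flow cytometry. Report treated minus control yield with a confidence interval, claiming an effect only if that interval lies above zero.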